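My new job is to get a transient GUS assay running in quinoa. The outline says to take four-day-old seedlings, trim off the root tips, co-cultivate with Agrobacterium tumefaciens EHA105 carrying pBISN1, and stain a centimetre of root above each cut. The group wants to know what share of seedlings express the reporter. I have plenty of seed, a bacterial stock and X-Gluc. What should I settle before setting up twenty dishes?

I need to settle which piece goes into the stain. The outline assumes that expression appears beside the wound, and in ice plant that assumption fails. With this same strain and vector, trimming the root tips of three- to five-day-old ice plant seedlings raises the share that turn blue, yet the roots stay unstained. The colour is mostly in the cotyledons and less often in the hypocotyl. Scoring root pieces there would make a successful infection look like a failure.

It isn't established that quinoa behaves alike, so I will let one batch choose the tissue. I'll infect it as planned, wash it, and separate cotyledons, hypocotyls and roots. Then I'll stain equal amounts of each under identical conditions and look for the strongest signal. The GUS gene in pBISN1 contains an intron, so leftover bacteria cannot supply the enzyme.

Cotyledons are my first guess, and white roots alone won't send me back to check the vector. The twenty dishes will be scored on whichever organ stains best.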